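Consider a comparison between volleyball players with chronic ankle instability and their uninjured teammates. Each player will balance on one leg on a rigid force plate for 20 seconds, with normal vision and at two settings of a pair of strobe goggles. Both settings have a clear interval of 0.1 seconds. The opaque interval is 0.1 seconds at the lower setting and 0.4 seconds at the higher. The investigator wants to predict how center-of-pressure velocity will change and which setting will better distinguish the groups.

Most people would begin by coding the conditions 0, 1 and 2 and fitting a trend, expecting the widest group gap at the top. However, lengthening the opaque interval both removes more vision and slows the flicker. The settings therefore do not form a single scale, and a fitted line can conceal a plateau or a reversal.

First, describe each setting with two numbers. The occluded fraction is opaque / (clear + opaque), and the frequency is 1 / (clear + opaque), with times in seconds. The lower setting gives 50% at 5 Hz, and the higher gives 80% at 2 Hz. Enter them in the analysis as categories.

Second, state the predictions. Healthy players should sway roughly half again as fast as at baseline under either setting, because their response levels off by about 50% occlusion. Players with unstable ankles should show an equal or smaller increase at the slower setting. The faster, nominally easier setting is thus the better candidate for separating the groups.

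Third, counterbalance the order. The plateau is reasonably well supported, but evidence for the reversal is thin and could reflect practice. Rapid flicker might be destabilizing in itself, or people might abandon vision only once it is plainly unreliable. Both explanations remain conjectures.

Fourth, choose total or mediolateral velocity as the outcome in advance, and calculate 100 × (condition − baseline) / baseline for each player. Test the group-by-setting interaction two-sided before pooling, since averaging could dilute a difference confined to one setting.

Finally, examine raw velocities, order effects and repeated attempts within each group before describing either setting as harder. If graded difficulty is essential, pilot more settings together with eyes-open and eyes-closed stance, or vary frequency and occlusion independently. These predictions should not be extended to milder occlusion, landing tasks or other populations.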